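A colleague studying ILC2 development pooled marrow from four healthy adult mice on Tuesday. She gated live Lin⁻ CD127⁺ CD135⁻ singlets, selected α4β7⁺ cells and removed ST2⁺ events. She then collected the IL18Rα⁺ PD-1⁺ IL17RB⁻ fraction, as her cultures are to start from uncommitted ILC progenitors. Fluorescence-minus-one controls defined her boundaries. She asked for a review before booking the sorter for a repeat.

Her sort is appropriate, and she can repeat it unchanged.

The step worth considering is the α4β7⁺ gate, which causes trouble when the cells wanted are late ILC2-committed precursors. Marrow cells turn down α4β7 as they acquire IL17RB, although they keep IL18Rα until after ST2 comes on. That later stage is therefore sorted as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, with α4β7 unrestricted.

She, however, is collecting PD-1⁺ IL17RB⁻ progenitors. They have not reached the point at which the integrin declines, so they express it strongly and fall inside the conventional gate. Any late precursors it rejects are cells she meant to leave behind anyway. What her cells go on to express in culture has no bearing on their recovery at the sorter.

She should keep the same hierarchy and controls, rerun a little of the sorted material to check purity if the yield allows, and plate the rest as planned. Her records should describe the input as uncommitted ILC progenitors and list the gates used.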